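An enzymologist naturally assumes that more cell extract will give more activity. With DNA repair enzymes acting on a little immobilised DNA, it can give less, although purified standards behave perfectly. Other proteins in the extract probably cover the DNA and keep the enzymes off it.

Microbiologists face their own surprise when screening culture fluids with bacteria whose fluorescence reports membrane damage. Acidic, lactate-rich fluid can dim and distort the glow until it means nothing. Nobody knows the mechanism, but neutralising the fluid can restore the signal.

The chemistry differs, yet each test responds to the company its target keeps, and good behaviour in a clean liquid conceals this.

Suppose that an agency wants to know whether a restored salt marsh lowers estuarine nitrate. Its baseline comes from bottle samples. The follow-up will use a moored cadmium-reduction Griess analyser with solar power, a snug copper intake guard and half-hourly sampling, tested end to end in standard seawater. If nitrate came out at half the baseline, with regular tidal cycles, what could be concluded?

Once again, the method is approved in a simple liquid and used in a complicated one. Standard seawater stands in for the purified enzyme, and estuary water that has lingered against metal for the crude extract. Here the equipment itself contributes to the mixture, and the marsh could get credit for nitrate that is still there.

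Copper intakes can depress these readings by 20–90% while leaving believable tides. The likely culprit is Cu(I), a form of copper that destroys an intermediate in the colour reaction. Chloride and natural sulphur compounds called thiols apparently keep it in that form, which would explain why clean seawater tests pass.

No chemical rescue comparable to neutralising is proven. Before claiming any decline, the agency should run the same fresh site water through copper and all-plastic intakes, across the tidal salinity range and with realistic standing times. For the monitoring itself, it should use a regularly replaced polymer filter in a plastic holder and guard.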